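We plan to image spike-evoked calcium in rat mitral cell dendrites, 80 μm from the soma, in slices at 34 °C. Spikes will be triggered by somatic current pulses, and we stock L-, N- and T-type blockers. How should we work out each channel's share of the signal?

Your cells generate their own spikes, so a drug can change the stimulus along with the pathway you're testing. Whenever that happens, subtraction charges both changes to the named target. In endothelial cells, for example, the Notch inhibitor DAPT can also weaken the calcium entry upstream of Notch, exaggerating Notch's role.

Here, a smaller spike would open fewer channels of other types and inflate the blocked channel's share. A wider one would conceal it.

Both can happen in proximal apical dendrites of mouse layer-5 neurons. The T-type blockers ML218 plus NNC 55-0396 shrink the spike, while N-type block widens it through lost BK potassium channel activation and actually raises calcium. Results differ between labs, and for mitral cells this is only a suspicion.

To settle it, image voltage at your 80 μm site at 20 kHz with each blocker, in 8–10 cells. If the spike widens early or calcium rises, apply 1 μM iberiotoxin to block BK, then retest against that baseline. If it shrinks, leave the share unresolved. Subtract only for selective blockers that leave the local spike unchanged.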